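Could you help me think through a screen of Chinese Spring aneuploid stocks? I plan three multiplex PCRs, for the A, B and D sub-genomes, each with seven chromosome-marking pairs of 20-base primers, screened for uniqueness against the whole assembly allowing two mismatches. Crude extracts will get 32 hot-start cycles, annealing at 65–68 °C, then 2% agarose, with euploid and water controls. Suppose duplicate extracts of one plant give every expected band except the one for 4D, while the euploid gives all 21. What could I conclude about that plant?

The euploid shows that the 4D pair works in the multiplex, and the plant's six other D-genome bands show that its extract amplifies in that very tube. With both extracts agreeing, chance dropout is unlikely.

In hexaploid wheat it is natural to wonder whether primers also copy related sequences, especially on 4A or 4B. Your whole-assembly screen and stringent annealing make that unlikely, and the error would run the other way: it would supply a band in a plant lacking 4D. The band's disappearance is itself evidence that the pair is specific.

A single copy would still amplify well in 32 cycles, so the plant is not simply monosomic for an intact 4D. Each marker reports presence at one site, however, so a ditelosomic or deletion stock missing that site would look the same, and a compensating tetrasome would go unseen.

You can conclude that the plant has no copy of the marked 4D region and retains the other 20 loci. Among whole-chromosome aneuploids, that identifies it as nullisomic for 4D.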